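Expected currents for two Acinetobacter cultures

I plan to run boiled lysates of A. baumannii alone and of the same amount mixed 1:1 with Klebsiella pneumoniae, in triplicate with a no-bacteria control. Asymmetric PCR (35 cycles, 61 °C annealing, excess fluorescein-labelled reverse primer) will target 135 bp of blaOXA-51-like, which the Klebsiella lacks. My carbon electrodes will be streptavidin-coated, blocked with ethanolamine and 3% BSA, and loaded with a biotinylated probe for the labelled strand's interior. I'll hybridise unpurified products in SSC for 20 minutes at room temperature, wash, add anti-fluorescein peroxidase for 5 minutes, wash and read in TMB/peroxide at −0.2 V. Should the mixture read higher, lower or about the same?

The current comes from peroxidase held on the electrode by fluorescein-labelled DNA. For that DNA to be there, the primers must amplify it and the immobilised probe must then recognise its interior. Asymmetric PCR supplies the labelled single strand, and the captured enzyme oxidises TMB, which is reduced at −0.2 V.

Unpurified products and room-temperature hybridisation raise the question of whether Klebsiella DNA or spare primer could add signal. Klebsiella genomic DNA is unlabelled and lacks the target. Any stray product that formed despite annealing at 61 °C would also need substantial complementarity to the internal probe, which is unlikely. Leftover primer does carry fluorescein, but it does not correspond to the probe's binding site, and the blocked, washed surface should retain little. It is also present in both reactions and in the no-bacteria control, so it would not selectively raise the mixture's reading.

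The mixture should therefore read about the same as A. baumannii alone, with both giving reduction currents clearly larger than the control. Each contains the same amount of target, and an equal quantity of Klebsiella adds too little material to hinder the PCR appreciably. Even if mixing halved the target concentration, that would cost only about one cycle of exponential amplification, with little effect after 35 cycles. Expect the triplicates to overlap.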